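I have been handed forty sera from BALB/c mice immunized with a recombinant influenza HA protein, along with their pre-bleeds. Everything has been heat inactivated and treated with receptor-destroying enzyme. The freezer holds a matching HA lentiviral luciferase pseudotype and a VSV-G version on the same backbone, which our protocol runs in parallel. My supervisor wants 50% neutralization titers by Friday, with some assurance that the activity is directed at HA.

I should keep VSV-G as the specificity control and follow the protocol. The occasion for distrusting it is work with ferret serum, which can inhibit that envelope nonspecifically even after heating and enzyme treatment. These samples came from mice, for which VSV-G is a reasonable choice, so obtaining a different envelope would add work with no clear benefit.

I will dilute the immune sera and pre-bleeds against both viruses, with no-serum replicates and cell-only background wells on every plate. For each virus, I will subtract background, divide by the background-subtracted no-serum signal and multiply by 100. Fitting the HA curves will give me the dilution at which infectivity crosses 50%.

The first plate, with a few pairs across the full range, will serve as the ordinary check that the control stays near 100%, within replicate scatter and without a trend. Provided that it does, and that the pre-bleeds spare the HA virus, I can finish the set and report inhibition by the immune sera as specific.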